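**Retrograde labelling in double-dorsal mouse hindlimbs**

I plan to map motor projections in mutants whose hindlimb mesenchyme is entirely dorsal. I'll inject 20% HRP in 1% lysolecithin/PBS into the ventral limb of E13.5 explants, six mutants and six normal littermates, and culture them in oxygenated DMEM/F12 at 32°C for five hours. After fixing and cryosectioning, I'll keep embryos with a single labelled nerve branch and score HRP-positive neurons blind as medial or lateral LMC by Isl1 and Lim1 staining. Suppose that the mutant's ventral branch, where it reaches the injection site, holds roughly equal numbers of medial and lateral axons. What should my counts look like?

The proportion of labelled cell bodies will match the proportion of axons in the branch if both divisions are filled and recognised about equally well. Losses common to both cancel in the ratio, so only a bias between divisions matters.

One candidate is that medial axons, stranded in dorsal mesenchyme, take up or transport HRP poorly. Normal littermates would not reveal this, since their medial axons lie in the proper tissue. However, concentrated HRP with lysolecithin enters through damaged and permeabilised membranes, without needing a particular receptor or a mature synapse. Both classes share the same nerve, meet the same deposit and carry it about the same distance using the same machinery. Turning an even mixture into a 20:80 count would take a fourfold difference in labelling, and nothing here suggests one. Medial axons that stall more proximally would be missed, but the stated mixture is the one already at the injection site.

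A second candidate is that a smaller or misshapen mutant limb lets tracer reach the dorsal branch more easily, adding lateral neurons in mutants only. Keeping embryos with a single labelled branch largely removes that error. The markers should also remain comparable, because Isl1 and Lim1 divisional identities are established before axons enter the limb and are not simply reassigned by the mesenchyme they meet.

The mutants should therefore give roughly half Isl1-positive medial and half Lim1-positive lateral cells among the HRP-labelled LMC neurons, with some scatter between embryos. Normal littermates should give overwhelmingly medial cells, roughly 90% or more. Absolute totals may differ with nerve size and injection, so percentages per embryo are the useful comparison. A near absence of labelled medial cells in mutants would argue against the supposed even mixture.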